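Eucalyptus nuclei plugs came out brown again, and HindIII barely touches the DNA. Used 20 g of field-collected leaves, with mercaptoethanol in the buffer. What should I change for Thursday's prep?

Your best bet is oxidized phenolics binding to the DNA, which mercaptoethanol alone often can't prevent in eucalyptus. Change the tissue first. Use young, just-expanded leaves, ideally from seedlings or coppice shoots, and keep them dark for 48 hours, bagging branches if necessary. Remove the midribs and freeze the leaves in liquid nitrogen immediately.

For Thursday, use 10 to 15 g with about 20 mL of ice-cold isolation buffer per gram. Include 2% PVP-40 to bind phenolics, and add 0.1% ascorbic acid, 0.13% sodium diethyldithiocarbamate and 0.2 to 0.5% mercaptoethanol just before use, then check the pH. Don't let the powder thaw before it reaches the buffer. Filter through Miracloth without squeezing hard, and wash the nuclei three to five times in buffer with 0.5% Triton X-100, until the supernatant is clear. If the pellet is still tan or slimy, clean it on a Percoll gradient before embedding, because browning is essentially irreversible.

Lyse for 48 hours at 50°C in 0.5 M EDTA, 1% sarkosyl and 0.5 to 1 mg/mL proteinase K, changing the solution once. Carryover of these reagents is the other likely reason for poor cutting, so follow with two one-hour treatments in TE with fresh 1 mM PMSF and at least four TE washes. Equilibrate plug slices in restriction buffer with BSA and 2 to 4 mM spermidine, and let HindIII soak in on ice for an hour before warming.

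Before Thursday, digest some lambda DNA with and without a sliver of brown plug. If lambda alone fails, replace the enzyme and buffer. If it fails only with the plug, you have a diffusible inhibitor and need more washing. If lambda cuts in both but the plug DNA doesn't, bound phenolics are the likely culprit and those plugs aren't worth rescuing.

If the new prep also browns, switch to greenhouse seedlings, which are usually much cleaner.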